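A depletion assay is meant to show how much enzyme has attached to a solid, using the activity that disappears from solution. Shaking with the solid can also inactivate unattached enzyme, which a solid-free control misses, so attachment is overestimated.

Fermentation assays estimate bacterial acid production from the final excess over a water control. Acids carried in with digested food, for reasons still unclear, swell that excess. Both assays have an extra contributor that their control omits.

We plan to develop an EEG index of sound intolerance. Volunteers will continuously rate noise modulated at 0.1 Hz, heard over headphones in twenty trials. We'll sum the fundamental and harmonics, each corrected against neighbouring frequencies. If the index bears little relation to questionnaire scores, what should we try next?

Start with what the total contains, since background correction cannot remove something found only in the signal.

| Target | Extra contributor | Control that misses it |
|---|---|---|
| Attached enzyme | Inactivation | No solid |
| Acid produced | Acid carried in | Water |
| Sensory response | Rating activity | Neighbouring frequencies |

The index may be inflated, ranking people partly by how they rate. Specifically, rating can add harmonics while leaving the fundamental nearly unchanged.

Next, record the same sounds without rating. Remove repeating transients from all runs and rescore at 0.1 Hz alone, restoring only harmonics that persist unrated. This may not rescue the index, because slow sound can lack a reliable fundamental. Return to the questionnaire only if scores exceed zero across volunteers and phase coherence exceeds chance.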